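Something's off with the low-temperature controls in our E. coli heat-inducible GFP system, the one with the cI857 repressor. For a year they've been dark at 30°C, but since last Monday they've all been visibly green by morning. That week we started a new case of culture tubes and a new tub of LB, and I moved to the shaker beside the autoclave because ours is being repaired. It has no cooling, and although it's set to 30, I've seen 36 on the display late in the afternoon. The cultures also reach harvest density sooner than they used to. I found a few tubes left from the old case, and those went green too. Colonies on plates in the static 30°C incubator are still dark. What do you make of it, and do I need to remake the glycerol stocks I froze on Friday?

The shaker is almost certainly overheating, and your glycerol stocks should be fine. Repression by cI857 starts to fail in the mid-thirties, so a few hours at 36°C can make enough stable GFP to leave cultures green the next morning. The faster growth and dark plates both fit, and you've already ruled out the tubes.

Move to a refrigerated shaker or one in a cooler room, since an uncooled unit generally needs its surroundings at least 5°C below the set point. To confirm, split a culture from one dark colony between the suspect shaker and one that holds 30°C. Leave a logging or min/max probe in a flask of water alongside, because the peak may be higher than you've seen. If no shaker is free, a shallow culture in the static incubator will do.

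The new LB is a distant second. Compare it with old or borrowed LB only if cultures still turn green at a verified 30°C.

Induction is reversible, so even stocks frozen from green cultures should give dark cells once they regrow cool. The small risk is that prolonged expression favored mutants that no longer make GFP. Streak Friday's stocks at 30°C and check that several colonies are dark and turn green after a shift to 42°C. Remake them from a verified colony if the response is mixed, or if they're your only master stocks.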